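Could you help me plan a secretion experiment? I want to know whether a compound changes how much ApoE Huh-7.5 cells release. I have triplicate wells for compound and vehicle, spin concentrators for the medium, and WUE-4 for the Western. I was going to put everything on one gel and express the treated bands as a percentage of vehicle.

Digest all the concentrated media with neuraminidase before loading, including the vehicle samples. Use one hour at 37°C, run buffer-only mocks alongside, and verify that the enzyme turns the upper ApoE bands into a faster one.

The reason is that sialic acid weakens the WUE-4 signal of ApoE from these cells, even on a denaturing gel. Treatments can alter sialylation, so sharing a gel with vehicle does not guarantee that the bias cancels. More sialylation could look like less secretion or conceal a rise. Take your percentages from the digested samples.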